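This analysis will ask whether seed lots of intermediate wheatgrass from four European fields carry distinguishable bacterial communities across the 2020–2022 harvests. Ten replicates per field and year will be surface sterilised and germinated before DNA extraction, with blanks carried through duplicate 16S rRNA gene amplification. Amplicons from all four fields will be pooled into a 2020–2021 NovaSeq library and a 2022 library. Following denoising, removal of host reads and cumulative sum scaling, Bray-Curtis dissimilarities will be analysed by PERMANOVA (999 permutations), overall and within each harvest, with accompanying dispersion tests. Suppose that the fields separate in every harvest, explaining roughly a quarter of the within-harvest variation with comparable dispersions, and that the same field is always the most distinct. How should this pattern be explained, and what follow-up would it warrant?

The first consideration is that the 2022 samples will be sequenced in their own library, so a technical batch effect could resemble a harvest effect. To create separation between fields, however, the batch would have to differ between the fields being compared. Here all four share a library within each harvest, and the separation appears in both libraries. The split limits interpretation of overall shifts between 2022 and earlier years, but it does not explain the field pattern.

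Comparable dispersions indicate that PERMANOVA is detecting differences in average composition. Roughly a quarter of the variation is a substantial share for seed communities, which vary considerably between replicates. Surface sterilisation and germination mean that these differences mainly concern bacteria carried within the seed that persist into the seedling.

Each field combines its own soil, climate, management and perennial plant stand, any of which could maintain such a difference across years. Follow-up should identify the sequence variants that distinguish the most distinct field in all three harvests, check them against the blanks, and look for them in that field's soil and parent plants. Growing common seed stock at all four sites, alongside the four lots in one common garden, would separate local acquisition from inheritance.

The result will be read as showing that these four fields produce seed lots with reproducibly distinguishable bacterial communities, most plausibly through persistent differences in site conditions or parent stands.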